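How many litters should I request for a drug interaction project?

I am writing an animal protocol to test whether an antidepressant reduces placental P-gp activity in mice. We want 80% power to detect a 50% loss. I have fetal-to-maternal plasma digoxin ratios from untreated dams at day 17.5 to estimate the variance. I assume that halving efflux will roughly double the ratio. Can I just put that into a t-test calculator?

That would leave you badly underpowered. Change the substrate before counting litters.

In mice, placental P-gp is located between two syncytial layers coupled by gap junctions. Digoxin is slender and permeates membranes poorly, and it appears to pass through the junctions without encountering the transporter. Your doubling would be reasonable for brain.

Calculate the expected fold change as R/[1 + a(R − 1)], with R the steady-state knockout-to-wild-type ratio and a = 0.5. Digoxin's placental R is below about 1.5, giving 1.2-fold at best. Bulky, lipophilic paclitaxel has an R near seven at your gestational age, giving about 1.75-fold. At equal variance, digoxin needs around ten times as many litters.

Pilot paclitaxel at 3 µg/h subcutaneously for 48 hours and confirm steady state. It binds strongly, so use equilibrium dialysis in each group and multiply total ratios by the fetal/maternal unbound fraction ratio. Then give the calculator ln(1.75) and the between-litter standard deviation of the natural-log ratios.

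These effect sizes rest on limited evidence, so check them with a knockout or inhibitor arm.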